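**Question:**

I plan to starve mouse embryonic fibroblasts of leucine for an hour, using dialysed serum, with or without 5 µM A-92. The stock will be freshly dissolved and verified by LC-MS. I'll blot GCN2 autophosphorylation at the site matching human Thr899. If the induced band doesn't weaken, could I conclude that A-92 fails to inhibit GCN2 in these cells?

**Best answer:** People will suggest degraded compound, but your fresh, verified stock covers that. The weak point is declaring an enzyme unaffected from one endpoint. When a small share of normal activity produces the whole signal, most can disappear unnoticed. Bloodstream trypanosomes, for instance, keep normal mitochondrial potential staining after losing most of the ATPase responsible, apparently through spare capacity.

Your band might be similarly forgiving, leading you to abandon a working inhibitor. In UVC-treated human U2OS cells, A-92 can block eIF2α phosphorylation while largely sparing Thr899, possibly because residual activity is enough for self-phosphorylation. Results elsewhere are mixed, and for starved mouse cells this is only a suspicion.

To settle it, blot phospho-eIF2α (Ser51) and total eIF2α in fed and starved cells, with vehicle and a twofold series from 1.25 to 20 µM. Starved GCN2-deficient cells should show what full suppression looks like. Pick the lowest dose that stops the starvation-induced rise without increasing phosphorylation in fed cells, as too much A-92 can. Accept it even if phospho-GCN2 stays strong.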